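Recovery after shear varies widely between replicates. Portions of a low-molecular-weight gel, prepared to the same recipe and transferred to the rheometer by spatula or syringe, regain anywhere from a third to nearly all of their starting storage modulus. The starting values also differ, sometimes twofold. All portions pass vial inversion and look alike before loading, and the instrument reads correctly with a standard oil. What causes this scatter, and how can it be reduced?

The likeliest cause is damage during transfer. Spatulas and syringes break the network unpredictably, and an already damaged portion can show deceptively high recovery because its baseline is low. Vial inversion is too crude to reveal this.

Form the gel on the plate, with fixed cooling and ageing times and a solvent trap. Failing that, cast discs in identical moulds, close the gap slowly and wait for a steady modulus.

Compare three gels formed in place with three transferred portions. If the scatter shrinks, loading was responsible. If it persists, check for wall slip by testing at two gaps, and use roughened plates if they disagree. Then tighten dissolution temperature and sample age, which affect fibre growth.

Keep shear and rest periods identical, and report absolute moduli alongside percentage recovery.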